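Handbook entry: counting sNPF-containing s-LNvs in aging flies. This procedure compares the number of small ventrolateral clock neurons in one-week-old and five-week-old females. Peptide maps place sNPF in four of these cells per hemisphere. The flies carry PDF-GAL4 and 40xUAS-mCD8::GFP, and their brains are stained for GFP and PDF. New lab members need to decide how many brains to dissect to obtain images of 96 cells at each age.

Plan on four labeled s-LNvs per hemisphere and count them in the ordinary way. Peptide maps mislead when a driver misses part of the peptide's pattern. That happens with sNPF-GAL4, where limited evidence suggests about zero labeled s-LNvs or LNds in females and under 0.5 of each per hemisphere in males. These flies carry PDF-GAL4, which reliably labels the four target cells, so no such discount applies.

1. Dissect about 16 brains per age if three quarters of hemispheres are usually countable. This allows for damage, since 96/(2 × 4 × 0.75) = 16.
2. Fix both ages at the same time of day and stain them together, so that handling does not create a difference.
3. Image through the whole ventrolateral cluster, because overlapping cell bodies can merge in a projection.
4. Separate small from large LNvs by size and position, because the driver labels both. Confirm each cell in the PDF channel.
5. Score blind to age and report animals, hemispheres and cells, because cells from one fly are not independent replicates.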